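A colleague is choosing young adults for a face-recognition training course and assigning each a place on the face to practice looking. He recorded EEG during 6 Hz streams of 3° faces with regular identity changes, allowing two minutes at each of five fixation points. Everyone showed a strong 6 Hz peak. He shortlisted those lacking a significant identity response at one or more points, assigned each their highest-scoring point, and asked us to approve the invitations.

The invitations should wait, because this screen would shortlist most ordinary adults. Faces only 3° tall evoke such a weak identity response that roughly six people in seven fail somewhere among five two-minute conditions. Their highest-scoring point may simply be where noise was favorable. The strong 6 Hz peaks offer no reassurance, since visual synchronization remains almost universal at that size.

The essential repair is to record again with faces 6.7–8.5° tall, where the response levels off. He should cover both eyes, the spot just below the nasion, the nose and the mouth.

He also needs to reconsider his entry rule. With detection probability p in each of k conditions, p^k conservatively estimates the share passing them all. Across five conditions, that is about 8% for small faces with p near 0.6, and about half for adequate faces with p near 0.87. Even after enlargement, one miss is therefore poor evidence of a need for training.

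The new recordings should be handled in this order.

1. Pick the oddball harmonics from the group spectrum and remove base-frequency multiples.
2. Sum the segments around them for each candidate and position, pooling occipitotemporal channels.
3. Define noise from about 20 flanking bins, excluding the adjacent and two most extreme. Require (target − noise mean)/noise SD > 1.64.
4. Verify that most candidates now pass at every position before examining preferences.
5. Assign a personal target only if its baseline-corrected amplitude is over 2.5 scaled median absolute deviations above the candidate's median and it stands out again on repetition.
6. Regard someone as a possible weak discriminator only if poor responses persist across positions and retesting.

For candidates with no clear preference, just below the nasion is a sensible default for measurement. Its superiority is uncertain, which his repeat sessions can help him check.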